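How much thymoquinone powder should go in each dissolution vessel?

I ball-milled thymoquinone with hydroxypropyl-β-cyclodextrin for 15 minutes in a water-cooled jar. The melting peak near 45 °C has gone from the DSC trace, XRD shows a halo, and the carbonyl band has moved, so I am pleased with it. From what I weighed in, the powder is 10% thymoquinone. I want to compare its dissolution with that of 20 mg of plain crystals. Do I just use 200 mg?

Only if an assay confirms that 10%. Ball impacts create heat and shear that a cooled jar cannot prevent, and a low-melting, reactive compound may not survive them. A depleted powder can give all three of your signals.

Extract several portions and measure intact thymoquinone by HPLC, running an unmilled blend to check the extraction. Divide the mass found by the powder mass, then divide 20 mg by that loading. If you found 8%, for example, you would need 250 mg. Your 200 mg would level off at 80% even after dissolving completely.

If the content is low, extract for longer and assay rinses of the jar and balls before blaming degradation. For a large shortfall, try freeze-drying or spray-drying and assay again, since extra powder also brings extra cyclodextrin and any breakdown products. After dissolution, confirm that dissolved and undissolved drug sum to the assayed dose.

Milling can cost lipoic acid roughly 40% of its content. Evidence for that figure is narrow, so only your own assay can tell you how thymoquinone fares.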